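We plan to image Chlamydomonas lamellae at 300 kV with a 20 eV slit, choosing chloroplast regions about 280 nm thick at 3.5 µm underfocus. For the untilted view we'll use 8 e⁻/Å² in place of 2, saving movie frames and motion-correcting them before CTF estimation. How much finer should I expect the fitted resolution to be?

Most people would ask about drift during the longer exposure, but your frame alignment should deal with that. I'm more interested in your using exposure to sharpen something recorded through so much material. Oscillations that arise at different depths fall out of register, the finest first, and multiplying them all by four leaves them just as far out of register.

Your oscillations are Thon rings, produced across 280 nm of defocus, and that spread probably sets where they fade. I would therefore expect little or no gain in resolution, along with a better score that could easily be mistaken for one.

In the one cell type for which this is established, doses from about 1 to 9 e⁻/Å² give untilted fits of rising confidence but similar reach, and the reach follows local thickness. To see whether your alga agrees, image a few equally thick sites at each dose, with the beam normal to the lamella, and compare the resolutions themselves. Also mill a few lamellae to around 180 nm or less, and verify their thickness by tomography. If those fit further while the two doses tie, go back to 2 e⁻/Å² and put the effort into thinning.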